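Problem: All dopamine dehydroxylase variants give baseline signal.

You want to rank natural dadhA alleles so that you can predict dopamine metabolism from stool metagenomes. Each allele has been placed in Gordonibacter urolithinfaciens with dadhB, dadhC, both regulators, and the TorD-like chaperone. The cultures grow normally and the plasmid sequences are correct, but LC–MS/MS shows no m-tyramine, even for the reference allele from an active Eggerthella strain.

Rebuild the reference plasmid with the full dopamine-responsive locus, dadhA–I plus dadR and dadS, before scoring any allele. Your present design keeps the familiar-looking genes but lacks four essential ones: the helicase-domain gene dadhD, the hypothetical gene dadhE, and the membrane ferredoxin genes dadhG and dadhH. Its blanks say nothing about the variants. The host's own dehydroxylase machinery will not fill the gap, and borrowing the catechin accessory set will not either.

Next, incubate the rebuilt strain with dopamine and confirm m-tyramine formation against an empty-vector culture. If it remains blank, look for the enzyme protein. Its absence points toward regulation or dadhD, while its presence suggests faulty maturation or electron transfer. Treat these as leads, because the helpers' mechanisms are still predictions.

Once the reference works, exchange only dadhA and compare product formation under matched conditions. Leave the rest intact. Although dadhC, dadhI, and dadS can each be lost alone, removing them together would require another activity test before you could trust the ranking.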